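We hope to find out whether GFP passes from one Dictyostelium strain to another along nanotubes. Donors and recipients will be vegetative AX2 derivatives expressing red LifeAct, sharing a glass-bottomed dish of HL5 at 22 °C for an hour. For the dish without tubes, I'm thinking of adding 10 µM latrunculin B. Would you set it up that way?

No. Here latrunculin B reversibly boosts nanotubes more than tenfold. Use 50 µM cytochalasin D, which leaves none detectable.

Check it first by counting tubes live, in brightfield, with vehicle, each drug, and both together at matched DMSO. The combination is the key test, because untreated tubes are already rare. Your cells may or may not tolerate this dose, so wash out and look for restored shape and movement.

If both cytochalasin dishes lack tubes, the latrunculin dish has them, and cells recover, proceed. Otherwise, rethink the dose or inhibitor.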